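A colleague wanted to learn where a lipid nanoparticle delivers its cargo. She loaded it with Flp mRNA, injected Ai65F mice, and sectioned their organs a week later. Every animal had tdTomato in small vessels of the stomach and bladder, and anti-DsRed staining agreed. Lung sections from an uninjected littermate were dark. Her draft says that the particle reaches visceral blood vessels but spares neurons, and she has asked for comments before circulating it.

Section the stomach and bladder of uninjected Ai65F mice before claiming delivery to vessels. This reporter has its own promoter and can make tdTomato in vessels of the gut, bladder and trachea without any Flp. The protein is real, so antibody staining and agreement among animals cannot show that the particle caused it. A dark lung clears only the lung.

Match the controls for reporter copy number, staining and exposure, and compare each cell type in every organ named in the draft. Meanwhile, describe the vessels as probable background. If uninjected mice share the signal, remove it from the delivery map. Delivery there would remain possible, but would need an independent assay, such as detecting the cargo RNA soon after injection. If matched vessels are clean, pursue the signal as Flp-dependent. Evidence for this background is limited and qualitative, so her own controls should decide.

The statement about neurons also needs softening. Cells that make too little Flp may stay dark, so she should write that no neuronal reporter activation was detected.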